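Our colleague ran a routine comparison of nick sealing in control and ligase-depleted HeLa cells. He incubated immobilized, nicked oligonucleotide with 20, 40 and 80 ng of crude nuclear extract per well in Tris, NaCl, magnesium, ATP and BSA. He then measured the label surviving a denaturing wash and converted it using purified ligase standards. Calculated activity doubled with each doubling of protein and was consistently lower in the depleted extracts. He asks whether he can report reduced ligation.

His interpretation is sound. Low activity on immobilized DNA deserves suspicion when wells contain more than roughly 0.5 µg of crude extract with no competitor DNA, as can happen in glycosylase assays. Under those conditions, other proteins probably cover the substrate, and adding extract can lower the apparent activity.

His highest load is only 0.08 µg. The threshold is approximate, but he is well below it, in the range where ligation assays ordinarily work without competitor. His dilution series agrees, since activity per microgram would fall with load if the substrate were becoming covered. He has no reason to repeat the plate with added DNA.

He should finish the analysis in the normal way. For readings within the usable range of the ligase standards, he should divide calculated activity by protein load and average the dilutions to give one value per extract. He can then express depleted values relative to controls, estimating uncertainty from independently prepared extracts, and report the difference as reduced ligation activity.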